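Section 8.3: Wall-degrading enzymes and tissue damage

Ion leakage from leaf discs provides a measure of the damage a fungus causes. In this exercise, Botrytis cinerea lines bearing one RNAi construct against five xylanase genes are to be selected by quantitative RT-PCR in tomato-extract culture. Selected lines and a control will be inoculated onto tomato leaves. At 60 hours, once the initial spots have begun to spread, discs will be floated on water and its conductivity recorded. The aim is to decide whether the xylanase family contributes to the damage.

Measure each of the five transcripts in infected leaves at 60 hours before interpreting conductivity. In B. cinerea, a construct that silences five xylanase genes in tomato-extract culture silences only three in tomato leaves, and the other two are expressed more strongly than in the wild type. Selection in culture therefore cannot tell you which genes are off during infection. The reason for the change remains unexplained.

1. Begin with one or two RNAi lines and a control, preferably one with empty vector at the same locus, so that insertion effects are not mistaken for silencing effects. Grow at least three biological replicates in culture and on leaves.
2. Collect infected tissue when you cut the discs. Take an earlier sample as spots first appear, and sample the cultures at their usual screening age.
3. Run quantitative RT-PCR with gene-specific primers outside the fragments in the construct. Choose stable reference genes whose primers detect only the fungus, since much of the RNA will be tomato.
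4. For each target, calculate ΔCq by subtracting the mean reference quantification cycle (Cq) from the target's Cq. Subtract the control's ΔCq for the same condition and time to obtain ΔΔCq.
5. Provided amplification is close to 100% efficient, calculate relative expression as 2^(−ΔΔCq). A ΔΔCq of 2 means one quarter of control expression, while −1 means double. Report five values, since averaging can hide overexpression.

Where knockdown holds, verify it in the final lines and require independent lines to show the same leakage phenotype. Measure xylanase activity if possible, as more than half can persist with all five transcripts lowered.

The check detects escape without correcting it. If a target escapes, try a different fragment or a deletion first, then remeasure all five. Overexpressed relatives could cause or mask a change in leakage. Until all are suppressed in leaves, do not assign reduced damage to the silenced genes alone or treat normal damage as proof that the family is expendable.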